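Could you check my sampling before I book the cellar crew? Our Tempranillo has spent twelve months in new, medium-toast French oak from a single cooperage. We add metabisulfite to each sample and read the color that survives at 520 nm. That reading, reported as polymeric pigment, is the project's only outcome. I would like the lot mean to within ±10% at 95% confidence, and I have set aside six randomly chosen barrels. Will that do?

Your outcome is the sulfite-resistant reading itself, so six barrels is a reasonable plan.

Sulfite bleaching can demand dozens of barrels when that reading is scaled and subtracted from total pigment color to estimate anthocyanins. In aged wine the remainder is small, and its between-barrel coefficient of variation (CV) can reach 30–50%. You make no such subtraction, so start from the usual polymeric pigment CV of about 5–8%.

1. Calculate the expected 95% half-width as t × CV/√n, with n − 1 degrees of freedom. The cautious end of the range gives 2.57 × 8/√6, or about ±8.4%, which meets your target.
2. Sample the six barrels in the same way, and keep their samples separate.
3. Average any replicate readings so that each barrel contributes one value.
4. Recalculate the CV from those six values, and report the mean with the interval achieved.

The starting CV rests on limited evidence, so the last step checks it for your Tempranillo. Go ahead and book the crew.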